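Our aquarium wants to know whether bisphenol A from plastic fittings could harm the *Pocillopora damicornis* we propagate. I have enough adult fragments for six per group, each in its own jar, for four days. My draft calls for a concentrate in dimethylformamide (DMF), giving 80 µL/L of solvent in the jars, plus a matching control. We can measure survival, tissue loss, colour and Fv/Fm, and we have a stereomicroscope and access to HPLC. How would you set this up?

Leave out the DMF and make a saturated stock in seawater. Stir excess bisphenol A in a glass bottle at test temperature for at least 48 h. After an hour or more of settling, collect the middle 80% with a glass pipette, avoiding solids. Dilute this to levels chosen from a pilot. Change the water at 48 h, and check new and used solutions by HPLC.

Your matching control could pass all four measurements while its corals are stressed. In *Montipora digitata*, DMF at your intended level can cause ejection of mesenterial filaments, the digestive threads, yet far larger doses leave those measurements apparently normal.

That knowledge comes from a single clone, and your species may differ. You can check by keeping spare fragments in seawater with and without DMF for four days, scoring ejection and deep polyp retraction under the stereomicroscope.

Should you need the solvent after all, hold it at about 6 µL/L or less, equally across treatments, and score both kinds of control. If DMF controls respond more often, lower the dose and flag the results as possibly confounded.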